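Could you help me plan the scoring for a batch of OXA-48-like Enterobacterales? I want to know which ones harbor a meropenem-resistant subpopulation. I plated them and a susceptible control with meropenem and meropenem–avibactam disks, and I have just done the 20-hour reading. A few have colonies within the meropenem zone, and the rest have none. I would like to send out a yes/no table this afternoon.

The usual practice is to score clear overnight zones as "no", but that misses survivors whose colonies emerge later. Mark those isolates "undetermined", photograph the plates and reincubate them, control included, at 37 °C until 40 hours in total. Same-species colonies at either reading mean positive. Only zones still clear are screen-negative. A clear control argues against drug decay alone, so repeat the run if it fails. Colonies absent from the combination zone suggest enzyme-dependent growth. Evidence for this timing is limited, so confirm positives by population analysis profiling.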